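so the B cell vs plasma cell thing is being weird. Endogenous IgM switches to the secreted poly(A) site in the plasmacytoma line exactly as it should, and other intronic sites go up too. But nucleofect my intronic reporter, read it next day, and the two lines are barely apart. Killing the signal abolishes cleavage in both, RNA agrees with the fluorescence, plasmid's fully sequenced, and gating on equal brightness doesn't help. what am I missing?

My best bet is that a day-old plasmid isn't being transcribed like a chromosomal gene. Intronic site choice is a race between cleavage and splicing, and the plasma cell switch depends partly on elongation factors such as ELL2. Your controls show that the site works and the readout is honest, but a transient reporter can pass them all and still hide a real difference between lines. I'd consider three causes, in this order.

1. The template is wrong. Integrating the same reporter can recover the difference, though whether chromatin, elongation rate or copy number is responsible is unclear. Don't count on less plasmid or matched brightness as a substitute. Integrate the reporter at low copy with piggyBac or Sleeping Beauty, select three independent pools per line, and read them after two to three weeks, once free plasmid has cleared. Normalise to your dead-signal construct, integrated the same way. If you use lentivirus, reverse the cassette so the poly(A) signal doesn't truncate the viral genome.

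2. The competition is unbalanced. IgM switches because a modest poly(A) site competes with a suboptimal 5' splice site. A strong site, a consensus donor or a short, rapidly spliced intron can fix the outcome in both lines. Try a weaker poly(A) site if cleavage dominates, or a weaker donor and longer intron if splicing does. Keep a couple of hundred bases of native sequence on each side of the site, including the downstream GU-rich element.

3. Nucleofection has temporarily flattened the difference between the cells. They are still stressed the next day, so use less DNA, exclude dead cells, and read at 48 and 72 hours.

To tell these apart quickly, sort reporter-positive cells at 24 hours and measure endogenous secreted versus membrane IgM RNA alongside untouched cells, ideally after a short 4sU pulse so old message doesn't hide a change. If the switch has shrunk, it's stress. If it's intact, check absolute reporter usage in your existing RNA data. Values near either extreme point to balance, while intermediate ones favour the template.

I'd start the stable pools now, with your reporter's sequence unchanged, and include a native IgM minigene spanning the secreted site through the membrane exons. If that switches and yours doesn't, swap segments between them. If neither does, knock your test sequence into an endogenous intron that responds.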